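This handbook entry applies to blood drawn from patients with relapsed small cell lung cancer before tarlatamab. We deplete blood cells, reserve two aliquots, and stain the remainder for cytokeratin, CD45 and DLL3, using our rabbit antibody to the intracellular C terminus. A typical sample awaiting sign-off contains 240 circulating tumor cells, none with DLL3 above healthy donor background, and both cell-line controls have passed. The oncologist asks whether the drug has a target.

1. Report "DLL3 cytoplasmic epitope not detected; extracellular domain not assessed; tarlatamab binding undetermined." Splicing may alter the tail our antibody recognizes while sparing the drug's extracellular site. Neither passing controls nor a high cell count excludes this.
2. Stain one reserved aliquot, unpermeabilized, with an extracellular antibody validated for our fixation. This step matters most because it examines the domain that the drug binds.
3. Extract RNA from the other aliquot, then amplify and sequence the tail-encoding region alongside a control that stains positive. Transcript abundance alone does not identify isoforms.
4. Read the results together. Surface signal plus altered tail splicing supports a false negative. Absence of both signals plus scant transcript supports low expression in the sampled cells.
5. Tell the oncologist that the original stain alone must not exclude treatment. Low scores are unfavorable on average, but a tumor with tail-negative cells can apparently still respond. The splicing explanation rests on very little evidence, and this follow-up is not clinically validated.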